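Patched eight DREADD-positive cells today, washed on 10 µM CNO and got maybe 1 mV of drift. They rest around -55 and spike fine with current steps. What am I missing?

My best bet is that whole-cell dialysis is washing out the G protein signalling, which can happen while spiking looks perfectly healthy. Use fresh internal with 4 mM Mg-ATP, 0.3 to 0.4 mM Na-GTP and 10 mM phosphocreatine, keep it on ice, and apply CNO within about five minutes of break-in. For hM3Dq, keep EGTA around 0.1 to 0.5 mM to spare calcium-dependent currents. Your 10 µM CNO is plenty.

The other possibilities, in order, are these:

- Resting voltage may be the wrong readout. hM4Di can strongly suppress transmitter release with little somatic change, and a working Gs-DREADD may not depolarise the cell at all. Compare rheobase and input resistance before and after CNO, or record evoked release onto target cells for hM4Di.
- The CNO may not be reaching the cells. Make fresh stock, check for precipitate, time the line's dead volume and allow five to ten minutes of exposure. Alternatively, try 100 nM to 1 µM deschloroclozapine.
- The slices may already be desensitised. CNO effects reverse slowly, so use one application per slice and rinse the tubing well.
- Fluorescence may overstate receptor expression, particularly with a separate reporter. Confirm the construct, allow three to four weeks after AAV injection and look for the receptor's tag at the membrane.

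The quickest way to separate these is to record cell-attached firing in a fresh slice with fresh CNO. If firing changes, dialysis is the likely culprit, and perforated patch will give you voltage measurements. Silent cells may need slightly raised potassium to reveal inhibition.

If nothing changes, go whole-cell and apply an agonist for a native receptor on the same pathway, such as 10 µM carbachol for Gq or 30 µM baclofen for Gi, provided your cells express it. A good response points to the DREADD or the CNO.

If slices stay ambiguous, test in vivo against reporter-only controls, using c-Fos 90 minutes after CNO for hM3Dq, or suppression of evoked c-Fos for hM4Di. For Gs, stain for phospho-CREB as well as c-Fos, because in some cells, such as AgRP neurons, it can phosphorylate CREB without detectably inducing c-Fos.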